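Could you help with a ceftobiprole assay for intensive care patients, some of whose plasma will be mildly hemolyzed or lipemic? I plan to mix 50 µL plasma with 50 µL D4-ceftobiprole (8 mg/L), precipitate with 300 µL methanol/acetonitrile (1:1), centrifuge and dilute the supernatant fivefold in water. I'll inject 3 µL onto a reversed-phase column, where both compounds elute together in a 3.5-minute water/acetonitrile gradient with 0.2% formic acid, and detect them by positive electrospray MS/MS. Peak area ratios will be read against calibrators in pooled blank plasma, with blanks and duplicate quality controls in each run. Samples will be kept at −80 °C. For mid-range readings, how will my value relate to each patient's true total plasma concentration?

D4-ceftobiprole behaves almost identically to the drug, and because it goes in before precipitation, the two share any losses to the pellet and any dilution or injection error. The organic solvent releases protein-bound drug, so the extract represents total ceftobiprole.

Hemolysis and lipemia can alter electrospray response, so patient samples may ionize differently from your pooled calibrators. However, your two compounds elute together and will be suppressed by essentially the same proportion, leaving their ratio intact. Suppression would have to be severe enough to push the peaks towards the noise. That is very unlikely at mid-range concentrations when the plasma is diluted 40-fold overall and you inject the equivalent of only 0.075 µL. Storage at −80 °C is also appropriate for this β-lactam.

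Your value should therefore closely match each patient's true total plasma concentration, including in mildly hemolyzed or lipemic samples, with ordinary analytical error of roughly 5–15%. No correction for dilution or recovery is needed, since the calibrators go through the same steps.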